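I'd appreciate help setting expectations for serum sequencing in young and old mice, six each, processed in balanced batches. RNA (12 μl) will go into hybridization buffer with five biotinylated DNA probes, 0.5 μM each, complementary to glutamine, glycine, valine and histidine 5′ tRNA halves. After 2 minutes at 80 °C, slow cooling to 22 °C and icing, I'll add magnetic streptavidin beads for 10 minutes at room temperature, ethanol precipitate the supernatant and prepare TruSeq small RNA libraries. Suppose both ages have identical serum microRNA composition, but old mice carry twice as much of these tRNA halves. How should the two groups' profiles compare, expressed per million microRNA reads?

The tRNA halves should hybridize during cooling and leave on the beads, so the first question is whether the doubled load could exhaust the probes. At 0.5 μM in roughly 15–20 μl, each probe supplies about 8–10 pmol. Even a generous few nanograms of halves amounts to only a few tenths of a picomole. Doubling that leaves a large probe excess, so both ages should lose a similar fraction. The beads must have capacity for all the probe, roughly 40–50 pmol, but that requirement is the same at both ages.

The microRNAs should remain in the supernatant, although some could leave through partial pairing with a probe or sticking to beads. An age difference would require appreciably different amounts of free probe or bead surface, and both are nearly constant. Precipitation losses and ligation preferences then distort individual microRNA abundances, but similarly in both groups.

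The halves that escape capture accompany the microRNAs into ligation, PCR and size selection, where those retained compete for reads. Adapters should remain in excess, so the main effect is a smaller microRNA share in old mice. For example, if young libraries contained equal numbers of microRNA and residual half reads, doubling the halves would lower the microRNA share of those reads from a half to a third. That would look like a general decline per million total reads, but it cancels when the denominator is microRNA reads, provided tRNA-derived reads are assigned separately.

The two groups should therefore have essentially the same microRNA profiles per million microRNA reads, with fold changes centred on one. Old mice may yield fewer microRNA reads at equal sequencing depth, making rare species noisier or more often undetected. Their residual targeted halves should still be roughly twice as abundant on that scale, without systematically shifting the microRNA values.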